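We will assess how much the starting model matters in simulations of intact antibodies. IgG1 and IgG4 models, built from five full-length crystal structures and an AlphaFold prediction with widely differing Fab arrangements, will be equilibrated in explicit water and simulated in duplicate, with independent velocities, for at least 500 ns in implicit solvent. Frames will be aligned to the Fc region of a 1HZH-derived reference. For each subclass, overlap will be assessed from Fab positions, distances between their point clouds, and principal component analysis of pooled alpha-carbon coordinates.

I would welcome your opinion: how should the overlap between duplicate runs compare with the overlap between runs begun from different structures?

I start by asking what each comparison holds constant. Duplicates share their hinge geometry, Fab placement and initial contacts, differing only in velocities. Runs from different structures must cross the barriers between those arrangements before they can overlap. Implicit solvent can speed motion by reducing friction, but it also tends to favour compact states with persistent Fab–Fc or Fab–Fab contacts. I doubt that 500 ns will erase the starting arrangement in a molecule this large, although duplicates could become trapped in different nearby states.

I wonder whether aligning everything to 1HZH could manufacture separation. Two identical conformations fitted through the same Fc atoms receive the same final coordinates, whichever reference I choose, so that choice largely cancels. Differences in Fc shape could tilt the fit and move distant Fabs by perhaps a few ångströms, as a rough estimate. To change the answer, that error would have to rival the tens of ångströms separating widely different Fab arrangements, which seems unlikely.

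Chain labelling is something that would not automatically cancel. The Fc is approximately twofold symmetric, so equivalent conformations can appear far apart if the heavy chains are named in opposite order. Duplicates share their labels, while different models may not. This could exaggerate separation for particular pairs, so I would compare both chain assignments before calculating distances and principal components. It would not, however, make truly different Fab arrangements coincide.

I expect duplicate runs to overlap substantially more than runs from different structures, for both IgG1 and IgG4. Duplicates should overlap only partly, with an occasional pair diverging, while different starting models should mostly occupy distinct regions of the Fab point clouds and principal component plots. I would read that as real dependence on the starting model and incomplete sampling, so the cluster populations should not be treated as equilibrium populations.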